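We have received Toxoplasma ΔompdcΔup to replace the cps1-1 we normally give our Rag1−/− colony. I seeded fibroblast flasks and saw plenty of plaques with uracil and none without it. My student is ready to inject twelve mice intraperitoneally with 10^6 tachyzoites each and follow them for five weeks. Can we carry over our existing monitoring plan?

Plaques form through many rounds of division and lysis, so your flasks reveal vigorous growth and revertants. They cannot reveal slow growth on traces of uracil. ΔompdcΔup needs only about 1 µM to start, some thirtyfold less than cps1-1. Expect your proposed dose to expand about tenfold and kill Rag1−/− mice within three weeks.

First compare both stocks. Filter fresh tachyzoites, wash twice, infect fibroblasts at a multiplicity of 0.1 for one hour without uracil, and rinse. Add zero or 0.25 to 512 µM uracil in twofold steps, in duplicate. At 32 hours, average the parasites in 50 random vacuoles per culture, over three independent runs. If growth begins at low micromolar levels or far below cps1-1, keep cps1-1.

No cutoff is validated, so pilot your choice for at least four weeks with wild-type controls and humane endpoints. Track burden through day 12, measure serum IFN-γ, IL-12 and IL-10, and retest recovered parasites for uracil dependence. If you must use ΔompdcΔup at this dose, finish by about day 12.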